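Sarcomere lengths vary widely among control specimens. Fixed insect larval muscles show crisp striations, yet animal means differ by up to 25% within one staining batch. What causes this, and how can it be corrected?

The likeliest cause is that the muscles were fixed at different degrees of contraction or stretch. Larval sarcomeres work over a wide range of lengths, and fixation preserves whichever state they were in, so crisp striations do not show that a muscle was relaxed.

I would address the causes in this order:

1. Muscles contract during dissection or on meeting the fixative. Dissect in calcium-free saline with 2 to 5 mM EGTA, and leave the preparation for five to ten minutes, until twitching stops. Fix it while still pinned, for about 20 minutes in 4% formaldehyde in the same buffer.
2. Pinning stretches animals unequally. Set the final pins after relaxation, just taking up the slack. Use a consistent proportion of each larva's resting length, since a fixed pin distance stretches small animals more.
3. Different muscles, stages or body sizes are being compared. Use one identified muscle in the same mid-body segments of larvae matched for stage and size, and exclude torn fibres or those beside pins. In Drosophila, bigger larvae can have longer sarcomeres even within an instar. This may not hold in your animals, so plot sarcomere length against fibre length in consistently pinned controls. If they rise together, compare within a common fibre-length window, such as 400 to 500 µm for Drosophila third-instar ventral longitudinal muscles.
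4. The measurement is inconsistent. Follow the fibre axis across at least ten sarcomeres in a flat region, and check the calibration if objectives or zoom settings differed.

The quickest test uses your existing slides. Measure the length and sarcomere count of the same muscle in the highest and lowest animals. Similar counts in fibres of different length point to contraction or stretch, particularly if the short fibres are also wider. A shift throughout the animal suggests pinning or body size, whereas short fibres beside stretched neighbours suggest local contraction. Very different counts should send you back to staging, size and muscle identity.

Try the revised method on six to eight controls alongside the old one, and compare the spread of animal means. If it remains large, try heat-fixing intact larvae for a few seconds at about 60 to 65 °C before dissection, which suits small larvae such as Drosophila. Alternatively, use sarcomere number per fibre or A-band length, which depend much less on contraction at fixation, though both can increase with growth. In the eventual experiment, interleave the groups blind and treat each animal as one replicate.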